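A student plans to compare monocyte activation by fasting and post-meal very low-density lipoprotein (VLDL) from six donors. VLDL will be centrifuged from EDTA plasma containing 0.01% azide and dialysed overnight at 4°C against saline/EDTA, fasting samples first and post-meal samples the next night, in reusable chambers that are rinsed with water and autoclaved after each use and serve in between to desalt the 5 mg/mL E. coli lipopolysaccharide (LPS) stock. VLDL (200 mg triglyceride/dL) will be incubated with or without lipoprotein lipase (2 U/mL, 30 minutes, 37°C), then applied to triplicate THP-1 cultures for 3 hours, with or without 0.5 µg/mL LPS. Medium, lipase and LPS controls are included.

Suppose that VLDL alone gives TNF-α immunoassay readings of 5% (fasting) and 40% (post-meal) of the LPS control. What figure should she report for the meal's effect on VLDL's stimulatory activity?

The dialysis chambers also hold concentrated LPS, and neither a water rinse nor ordinary autoclaving reliably removes or inactivates endotoxin. LPS clings to surfaces, associates readily with lipoproteins and is largely retained by dialysis membranes, so residue can travel with the VLDL into the cultures.

The amounts are easily sufficient. The stock is 10,000 times as concentrated as the positive control. Carryover of just one part in a million would give roughly 5 ng/mL in the dialysed sample, and THP-1 cells can release TNF-α at around nanogram-per-millilitre levels. Lipoprotein binding blunts LPS activity, but cannot be assumed to abolish it.

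Nor would the groups necessarily share the contamination equally. They are dialysed on different nights, with LPS desalting in between, so the post-meal samples could receive a fresh dose. All six donors would then show the same artefact. The medium, lipase and LPS controls cannot reveal it, because none tests what a sample picks up in the chambers.

She should report no figure for the meal's effect from these data. The eightfold difference, or 35 percentage points, could be largely or entirely endotoxin. She should repeat the preparation using new, endotoxin-free dialysis devices, process each donor's paired samples together and carry a buffer blank through to the cells. An endotoxin assay with spike recovery, since lipoproteins can mask LPS, and a polymyxin B control would help establish whether any remaining difference belongs to the VLDL.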